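Molecules tested apart from their usual neighbours can seem less capable than they are, because those neighbours add contacts or maintain a working shape.

Cytokines, the signalling proteins of immunity, offer an example. A mutant may bind poorly to one purified receptor chain yet attach well to cells bearing the whole receptor, probably because a second chain anchors it. Anyone testing only the single chain would underestimate its binding. A poor result on a partial target may therefore say little about the complete one.

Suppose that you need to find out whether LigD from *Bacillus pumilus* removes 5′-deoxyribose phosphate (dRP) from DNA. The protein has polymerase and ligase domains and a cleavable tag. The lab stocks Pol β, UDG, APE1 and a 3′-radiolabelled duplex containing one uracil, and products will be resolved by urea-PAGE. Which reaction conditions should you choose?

UDG and APE1 leave a partial target too, with one nucleotide missing beside the dRP. If that nucleotide helps position the enzyme, you could dismiss a real lyase while Pol β, which accepts gaps, performs normally. Unlike the cytokine, however, LigD may build the missing part if given the materials.

*B. subtilis* LigD needs the gap filled before it detectably releases dRP, although cleavage requires no metal. For its relative this is only a suspicion, which the following comparison should settle.

1. Test gapped DNA with 0.6 mM MnCl₂ and no excess EDTA, adding no nucleotide, 10 µM templated dNTP or 10 µM templated NTP.
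2. Build a fully paired nick whose downstream strand carries an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG alone and assay without nucleotides.
3. Stabilise with 100 mM fresh NaBH₄ on ice, and correct against no-enzyme lanes.
4. Infer a filling requirement if release appears only with nucleotide or the pre-filled nick.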